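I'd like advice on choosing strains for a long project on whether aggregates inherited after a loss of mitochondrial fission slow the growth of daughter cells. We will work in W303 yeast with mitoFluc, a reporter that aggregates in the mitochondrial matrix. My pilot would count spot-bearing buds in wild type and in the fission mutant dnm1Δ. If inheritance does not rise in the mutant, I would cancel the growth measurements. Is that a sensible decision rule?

Look at the mitochondria before applying it. In BY4741 expressing mitoFluc, dnm1Δ keeps aggregates mainly in mitochondrial nets, and fewer buds receive them. Removing the fusion gene FZO1 too gives tubular mitochondria and more inheritance than in wild type. If W303 does the same, your pilot would cancel the project while missing a retention defect.

Include a mitochondrial marker and note where the aggregates sit. If dnm1Δ stays tubular, use it as planned. If it forms nets, the first thing to try is dnm1Δ fzo1Δ. Score the share of all buds receiving any aggregate, then compare cells with equal aggregate counts. Report both mutants, and describe any defect in the double as resulting from losing fission and fusion together.

The scientist replies, "Can I count on the double mutant sorting this out in W303?"

No, the evidence comes from BY4741, so you will need to see for yourself that your double mutant is tubular and how often its buds inherit aggregates. Image the pilot now, build the double if nets appear, and decide on the growth work after scoring it.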